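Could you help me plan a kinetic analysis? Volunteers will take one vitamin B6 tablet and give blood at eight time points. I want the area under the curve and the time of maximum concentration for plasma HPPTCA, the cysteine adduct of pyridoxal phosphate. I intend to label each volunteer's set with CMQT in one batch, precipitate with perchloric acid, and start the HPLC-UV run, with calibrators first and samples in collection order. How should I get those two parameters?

Change the bench schedule before calculating anything, because your run order would distort the curve. After CMQT-labelled human plasma is acidified, its HPPTCA peak keeps climbing for roughly five hours at room temperature. Calibrators injected first would respond weakly and inflate later results. Later blood draws would also have reacted longer, which could shift the apparent maximum. Cysteine hardly moves, so it would give you no warning.

Reduce the plasma as usual, label with CMQT for five minutes at pH 7.4, and add the acid. Then leave all the tubes, calibrators included, on the bench for five hours. Only afterwards should you spin them, for ten minutes at 4 °C, and inject. The labelled product now lasts at least 48 hours, so a whole set can queue without cooling.

Convert peak areas to concentrations with those fully reacted calibrators. For each pair of adjacent draws, multiply the mean concentration by the time between them, and sum these products for the area. Report the collection time of the highest concentration as your time of maximum.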